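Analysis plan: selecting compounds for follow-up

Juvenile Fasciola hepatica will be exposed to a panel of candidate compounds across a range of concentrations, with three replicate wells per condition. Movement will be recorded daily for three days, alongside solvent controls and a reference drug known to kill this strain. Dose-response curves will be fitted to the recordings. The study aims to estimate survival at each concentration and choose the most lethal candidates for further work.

Movement curves will be reported only as motility inhibition. Neither a low IC50 nor total stillness will count as evidence of killing, because immobilised juveniles can stay alive for days and a weaker inhibitor may kill more.

After the last recording, the same parasites will be stained with fluorescein diacetate and propidium iodide. Provided that solvent controls stain green and the reference wells stain red, viability will be calculated as 100 × green-only / examined. Candidates will be ranked by confirmed deaths at matched concentrations. Unstained wells will have survival recorded as "not determined".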